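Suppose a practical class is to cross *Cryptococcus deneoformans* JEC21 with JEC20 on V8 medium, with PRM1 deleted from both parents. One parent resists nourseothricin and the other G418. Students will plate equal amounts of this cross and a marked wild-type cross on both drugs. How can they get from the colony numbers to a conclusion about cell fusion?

Start from what a colony requires:

Colonies = pairs plated × fraction that fuse × fraction of fused products that grow.

A fall in any factor lowers the count. That matters when both parents lack KAR5, since colonies drop although joined cells fuse about normally. Here both lack PRM1, so the middle factor really does fall, as fluorescence and electron microscopy confirm. The usual reading therefore holds. Divide mutant colonies by wild-type colonies at equal input, and report a low ratio as reflecting the cell fusion defect.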